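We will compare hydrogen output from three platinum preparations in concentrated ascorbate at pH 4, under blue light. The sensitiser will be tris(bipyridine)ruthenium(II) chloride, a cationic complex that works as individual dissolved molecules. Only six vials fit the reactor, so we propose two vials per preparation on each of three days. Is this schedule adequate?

Reviewer's comment: An ingredient in great excess can bias every replicate alike, as phosphate buffer does when it competes with the substrate of the enzyme KPC-2. Concentrated ascorbate can similarly silence flexible cationic dyes by dissolving their aggregates, probably through counterion exchange, so those dyes need added iodide before replication is worthwhile.

That failure requires a sensitiser whose activity depends on assembly. This ruthenium complex operates in solution and has no active aggregate to lose, so an assembling salt would serve no purpose. Proceed with the proposed medium and schedule. Randomise positions in the reactor, and compare the preparations with day as a blocking factor.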